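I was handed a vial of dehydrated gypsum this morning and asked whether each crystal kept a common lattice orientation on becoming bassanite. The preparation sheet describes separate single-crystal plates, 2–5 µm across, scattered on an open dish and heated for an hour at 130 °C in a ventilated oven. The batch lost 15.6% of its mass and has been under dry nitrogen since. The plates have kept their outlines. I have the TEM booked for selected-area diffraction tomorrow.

Do I need to prepare anything differently? Preserved outlines would be poor comfort if these had been millimetre pieces. At that size, water apparently lingers inside and recrystallizes the interior at random, even while the surface looks aligned. But these plates were only a few micrometres wide when they entered the oven, and they lay in the open. Their water had an easy exit. I see no reason to grind or reheat anything, so I will keep the booking and use the sample as supplied.

Conversion is 15.6/15.7, which is essentially complete. I will disperse a little in absolute ethanol, dry it on a carbon-coated grid, and record patterns at several positions on each of several plates. I will keep exposures short and watch the weak h0l spots with odd l, because their disappearance would indicate insoluble anhydrite. Any new rings need checking against CaO.

If each porous plate gives one consistent bassanite spot pattern, I will report support for topotaxy. I cannot give the exact parent-to-product relationship without indexing the parent as well.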